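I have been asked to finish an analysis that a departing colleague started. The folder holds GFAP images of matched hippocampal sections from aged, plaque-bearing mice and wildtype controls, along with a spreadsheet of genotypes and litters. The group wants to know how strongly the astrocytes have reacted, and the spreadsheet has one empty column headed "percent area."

What would that column actually count? It would add the GFAP-rich knots around plaques to all the tissue between them, where GFAP may have faded. The sum could come out under the control value even with plain focal astrogliosis. So I want two columns per region.

1. I'll outline the hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare, and measure positive area at one fixed threshold.
2. From that very mask, I'll keep connected objects of at least 1400 µm², leaving them unsplit and unfilled. Before comparing groups, I'll confirm that this size keeps knots and drops most single cells.
3. Pooling each mouse's sections, I'll express positive area and kept area as percentages of region area, giving total and clustered coverage.
4. I'll report both everywhere, accounting for litter and multiple testing.

More clustered coverage with a flat or lower total would suggest a focal response. Labs disagree about the drop, and most see a rise, so I should inspect my masks against the originals and see whether slightly different settings change the answer.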